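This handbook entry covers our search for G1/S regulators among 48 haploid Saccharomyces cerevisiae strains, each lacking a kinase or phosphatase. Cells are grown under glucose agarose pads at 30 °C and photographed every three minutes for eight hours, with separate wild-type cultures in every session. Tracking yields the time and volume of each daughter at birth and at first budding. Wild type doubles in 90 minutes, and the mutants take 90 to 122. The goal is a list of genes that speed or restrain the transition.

Score each strain by how many minutes its daughters spend in G1 compared with wild-type daughters born equally large. Do not rank by budding size or volume gain. Size-matched G1 time barely responds to growth rate, whereas ln(V_bud/V_birth) equals growth rate multiplied by that time. A normally timed strain doubling in 120 minutes thus loses a quarter of its log gain and seems to lack an inhibitor. With G1 a third longer, it would look normal.

1. Film wild type on carbon sources covering the mutants' growth rates, and check that plots of duration against birth volume overlap. This behavior is established only for daughters doubling in about 86–124 minutes, and we are assuming that mutations slow cells as nutrients do.
2. Exclude daughters born in the final 100 minutes, since only the quick ones would be seen budding. Collect at least 100 per strain, and 300 to confirm a hit.
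3. Take the range common to the middle 80% of mutant and wild-type birth volumes, and cut it into ten equally wide bins. Matching matters because small newborns normally wait longer.
4. Calculate mutant minus wild-type median duration in each bin. The mean of these differences is the score in minutes.
5. Apply a rank-sum test within each bin, and merge the P values by Fisher's method, because single bins hold few cells. Begin with a threshold of 0.001.
6. Treat the separate wild-type cultures as mutants to estimate false positives and set the smallest credible effect, since culture variation can pass that threshold.
7. Cross-check against volume gain in the same bins. Low gain with normal timing indicates a growth defect. A short G1 without low gain is probably noise. A long G1 with low gain is ambiguous in very slow strains.
8. List negative scores as candidate inhibitors, expecting shortenings of around ten minutes, and positive scores as candidate activators. They remain candidates because budding can shift without a change in commitment.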